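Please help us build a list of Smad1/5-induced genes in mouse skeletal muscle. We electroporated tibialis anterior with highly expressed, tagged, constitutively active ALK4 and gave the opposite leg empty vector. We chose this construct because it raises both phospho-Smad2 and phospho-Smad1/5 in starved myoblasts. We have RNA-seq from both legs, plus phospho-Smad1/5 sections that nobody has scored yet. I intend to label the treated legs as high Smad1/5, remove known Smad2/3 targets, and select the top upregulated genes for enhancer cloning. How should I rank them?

Score the sections before ranking anything, because your sample labels could be backward. Muscle has ongoing BMP signaling, which starved myoblasts largely lack. Its phospho-Smad1/5 changes according to this balance:

Net change = direct ALK4 output − endogenous signal lost.

If the loss is larger, the genes you want may be among those that went down.

1. Identify shared components. ALK4 and BMP type I receptors both use ACVR2A and ACVR2B, which you left at native levels.

2. Predict each term. Abundant ALK4 may sequester these partners, while its preferred substrates, Smad2/3, keep direct Smad1/5 phosphorylation low. If both conditions hold, expect a net fall.

3. Map expression using the tag. Look for loss in nuclei that normally stain strongly and gain where staining is normally weak. Untagged fibers control for staining failure, and knockdown of BMP type I receptors provides a reference for loss.

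4. If signal falls, make partner rescue your priority. Compare vector, active ALK4, ACVR2B, and both receptors at a fixed ALK4 dose. Recovery or overshoot beyond the effect of ACVR2B alone supports titration, although the partner might also enhance ALK4 activity.

5. Deplete Smad2/3 with and without ALK4. A rise specific to the combination supports substrate competition. Remove the proteins, since inactive versions may still compete.

6. Add BMP type I receptor knockdown to that combination. Signal that persists supports direct output.

7. Remove endogenous ALK4 before drawing conclusions about its normal function, and use animals of matching age.

This mechanism is inferred from sparse fly evidence, so let your own staining determine the labels. Then rank genes that follow the measured direction of phospho-Smad1/5. Before cloning enhancers, require candidates to rise with BMP stimulation and fall with Smad1/5 depletion, because filtering known Smad2/3 targets will leave unknown ones behind.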